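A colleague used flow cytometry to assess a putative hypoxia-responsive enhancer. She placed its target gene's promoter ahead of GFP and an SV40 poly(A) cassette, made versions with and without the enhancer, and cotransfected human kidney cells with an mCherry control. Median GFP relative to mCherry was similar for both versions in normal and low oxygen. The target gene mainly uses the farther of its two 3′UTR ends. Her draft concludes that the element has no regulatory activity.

The data support only that no transcriptional enhancement was detected. Fluorescence, like luminescence, requires transcripts to be both made and polyadenylated. The SV40 cassette leaves almost no room to improve the second step, whereas this gene's little-used proximal site may leave plenty. An enhancer acting there would give exactly these flat readings.

She should map that site and build two more GFP plasmids, with and without the enhancer, substituting about 100 bp around it for the entire cassette. The fragment must keep the processing signals on either side. She should then transfect the four plasmids in equimolar amounts, gate on mCherry, and obtain background-corrected GFP/mCherry at both oxygen levels.

Let S be the enhancer's fold effect with SV40 and P its fold effect with the proximal site. P/S estimates the processing change, and P must accompany it to show a real gain. Any gain calls for RNA checks showing less read-through and unaltered stability and initiation.

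She should also disable the chromosomal enhancer and examine isoforms and overall abundance by northern blot, including under hypoxia. Such enhancers are established in very few settings, so hers may still prove inactive.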